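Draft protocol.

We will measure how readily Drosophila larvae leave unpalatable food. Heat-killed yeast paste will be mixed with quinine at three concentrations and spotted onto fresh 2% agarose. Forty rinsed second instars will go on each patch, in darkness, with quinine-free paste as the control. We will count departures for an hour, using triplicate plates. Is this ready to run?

Comments. The nutritionally bare setup invites a question, because an overlooked dietary gap can masquerade as an experimental result. Early-weaned mouse pups fed only recovery gel show stress that is blamed on maternal separation but possibly reflects malnutrition.

In food-leaving assays, that danger arises when something living must make the stimulus. Ecc15 bacteria in yeast fail to repel larvae on agarose, apparently for want of fresh nutrients, so avoidance is missed. Your deterrent is a finished chemical in dead yeast. Nothing has to metabolise to produce it, and agarose is suitable. Proceed as drafted.

1. Spot equal amounts of each paste onto the agarose.
2. Add 40 larvae per patch and keep them dark.
3. Compare the fraction leaving at each concentration with the quinine-free control.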